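Finding no clots in a rat's brain a day after injecting tiny ones into its artery, I might conclude that none arrived. Wrong: they lodge, block vessels and are cleared within that day, by a route still unknown. My general note is that a late look can miss something that was once substantial.

Now for my own timetable.

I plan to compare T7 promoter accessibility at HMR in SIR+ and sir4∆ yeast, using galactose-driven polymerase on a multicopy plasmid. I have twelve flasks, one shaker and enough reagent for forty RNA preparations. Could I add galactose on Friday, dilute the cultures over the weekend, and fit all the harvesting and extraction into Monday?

That leaves three unobserved days after the trigger, time enough for an initial effect to wear away. The blocked vessel corresponds to my blocked promoter, and Monday's harvest to the empty brain. I would wrongly call silenced chromatin a feeble barrier.

The clots can't tell me the speed or size of the loss. Those are facts about HMR, where repression of T7 polymerase is roughly 200-fold at two hours and falls to roughly 2.5-fold with continuous galactose growth, for reasons not yet settled.

So induction moves to Monday. I'll grow three starters per strain in 2% raffinose, dilute them, and add 2% galactose at OD600 0.7. I'll freeze pellets just beforehand and at 0.5, 1, 2, 4 and 8 hours. That makes 36 preparations for Tuesday, with two hours as my planned comparison.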